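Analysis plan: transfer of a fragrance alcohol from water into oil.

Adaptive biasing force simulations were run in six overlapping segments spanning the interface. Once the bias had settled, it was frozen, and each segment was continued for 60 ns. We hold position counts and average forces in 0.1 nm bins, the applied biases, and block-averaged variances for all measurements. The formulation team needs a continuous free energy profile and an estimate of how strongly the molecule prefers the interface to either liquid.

The essential step is to leave two noise levels unknown and learn them alongside the kernel of a Gaussian process. Every histogram free energy will share σf, and every mean force will share σd. Our block variances describe sampling alone, whereas residuals also contain binning error, unmodeled correlations and kernel mismatch. With noise fixed too low, the fit can explain these only by shortening its length scale, which may create false wells at the interface. Longer runs would shrink the variances and leave the mismatch.

1. We will convert counts to bias-corrected free energies and forces to gradients, and stack them in y.
2. We will build their joint covariance K from k = w² exp[−(x−x′)²/(2ℓ²)] and its derivatives, then form C = K + blockdiag(σf²I, σd²I), plus tiny jitter.
3. The logarithms of ℓ, w, σf and σd will receive broad normal priors scaled to the data's spacing, energies and forces. These must permit noise well above the block errors.
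4. Segment offsets will be marginalized through P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹. Here H marks each histogram value's segment and has zero rows for gradients.
5. The log target will be ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] plus the log priors.
6. Four dispersed No-U-Turn chains will each run 500 warmup steps and 1,000 draws. We require R̂ below 1.01 and effective sample sizes above 200.
7. We will average the predicted profiles. Their total covariance will be the mean conditional covariance plus the covariance of the conditional means.

We will look for multiple modes or an implausibly short ℓ, and expect both noises to exceed the block errors. Evidence for this procedure is limited and does not cover this sampling design, so we will compare with weighted histogram analysis where counts are plentiful and verify that fewer segments and shorter runs widen the intervals. The report will note that those intervals may still be too narrow.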